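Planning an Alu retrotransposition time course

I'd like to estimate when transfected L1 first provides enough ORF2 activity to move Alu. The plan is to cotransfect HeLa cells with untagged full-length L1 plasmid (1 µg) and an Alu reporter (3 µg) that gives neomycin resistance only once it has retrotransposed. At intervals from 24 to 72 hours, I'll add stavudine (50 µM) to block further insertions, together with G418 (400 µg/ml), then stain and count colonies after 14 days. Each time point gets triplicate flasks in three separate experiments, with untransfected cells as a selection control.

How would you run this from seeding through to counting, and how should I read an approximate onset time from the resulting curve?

A colony records a completed Alu insertion that expresses neo, whatever the source of ORF2. HeLa's own L1 could therefore contribute, but it would have to rival the earliest signal to shift the onset. Endogenous activity normally gives few or no colonies, far below an overexpressed driver. Alu plus empty vector will confirm this, which untransfected cells cannot.

The cutoff is also imperfect. Stavudine needs phosphorylation, allowing some late insertions, while G418 may kill cells that have only just acquired neo. Both delays are probably hours, small enough for an approximate onset.

Seed roughly 500,000 cells per T75 flask and transfect the next day, calling this time zero. Change the medium after three to five hours. Add both drugs at 24, 32, 40, 48 and 72 hours, including flasks given stavudine from time zero to check the block. Renew both drugs every two to three days without replating. After 14 days of selection, fix, stain with crystal violet and count.

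Plot colonies against drug addition time, expecting a cumulative rise. Onset lies between the last background-level point and the first consistently above it. If 24 hours is already positive, report onset by about 24 hours. This is an upper bound on when ORF2 became sufficient, because insertion itself takes time.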